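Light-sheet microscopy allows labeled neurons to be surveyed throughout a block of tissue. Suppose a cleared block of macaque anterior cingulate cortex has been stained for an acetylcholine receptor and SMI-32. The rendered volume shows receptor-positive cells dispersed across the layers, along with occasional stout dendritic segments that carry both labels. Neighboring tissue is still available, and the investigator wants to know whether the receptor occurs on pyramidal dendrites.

Follow every double-labeled segment back to its cell body before naming the cell, using confocal imaging wherever the path is ambiguous. Look for a pyramidal soma and one dominant apical dendrite running toward the pia. Several similar dendrites radiating outward make the cell multipolar. Segments with no traceable soma stay unclassified.

This matters because SMI-32 also stains the dendrites of certain large multipolar neurons, probably interneurons. A receptor restricted to interneurons would pick out precisely those exceptions, producing real overlap with no pyramidal expression. Even "putatively pyramidal" is therefore premature.

Next, label neighboring tissue for the receptor and neurogranin or CaMKIIα. Keep the receptor antibody and processing the same if possible. Otherwise, verify that the large cells remain visible, since faint staining can conceal overlap.

Accept pyramidal expression when shape and the second marker both favor it. Describe multipolar cells lacking that marker as probable interneurons, and leave mixed findings unresolved. This caution rests on limited observations of one macaque receptor, so let the checks decide for yours.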